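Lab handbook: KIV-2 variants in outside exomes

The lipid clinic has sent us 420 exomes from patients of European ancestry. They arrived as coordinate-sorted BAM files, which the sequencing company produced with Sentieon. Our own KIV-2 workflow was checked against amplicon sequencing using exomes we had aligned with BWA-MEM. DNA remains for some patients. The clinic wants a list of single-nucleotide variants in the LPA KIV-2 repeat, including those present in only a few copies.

1. **Remap every read before extracting anything.** Obtain the raw reads, or group each entire BAM by read name and convert it to paired FASTQ. Align to the whole genome with our validated aligner, version, options, and reference. The first alignment divides reads between KIV-2 and its nearly identical neighbors. Later realignment cannot recover missing reads, and wrongly included reads create false variants. Although Sentieon reimplements BWA-MEM, a provider's pipeline can cost roughly twenty points of F1. The evidence is thin and does not separate software from settings or reference. Skip remapping only if headers confirm an identical pipeline or a subset processed both ways gives matching calls.

2. **Use strict repeat boundaries and keep multimapping reads.** Wider regions admit other kringles, while genuine repeat reads often fit several copies.

3. **Choose the region by subtype.** Count LPA reads containing a short motif spanning the T allele at position 86 of KIV-3 exon 1. Set the threshold at the mean plus two standard deviations of counts in comparably sequenced known KIV-2B noncarriers. Above it, extract the whole repeat. Otherwise, omit the first-exon region of the KIV-2B unit, the third copy in transcription direction. That region attracts foreign reads in noncarriers, but carriers need it. The marker is imperfect and established only in Europeans.

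4. **Realign to one unit and call fractions down to about 1%.** A variant may occupy just one of dozens of copies. The calls cannot identify which.

5. **Compare a subset with repeat-specific amplicon sequencing.** Calculate F1 = 2TP/(2TP + FP + FN) from true positives, false positives, and false negatives, separately by provider and subtype. Earlier accuracy estimates rest on limited validation.

6. **Inspect exon 1 positions 14, 41, and 86.** These KIV-2B variants should show similar fractions. Finding them in nearly everyone suggests misassigned reads.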